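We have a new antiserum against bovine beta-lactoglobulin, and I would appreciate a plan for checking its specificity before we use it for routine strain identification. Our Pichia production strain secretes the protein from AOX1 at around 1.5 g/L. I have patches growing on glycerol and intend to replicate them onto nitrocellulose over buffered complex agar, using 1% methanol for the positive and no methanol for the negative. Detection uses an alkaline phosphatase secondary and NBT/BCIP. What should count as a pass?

Make an empty-vector strain your negative, or you could reject a good antiserum. At your production level, the patch without methanol may be just as dark as the induced one, and the color may come from real beta-lactoglobulin. AOX1 probably becomes partly active once the cells leave glycerol, and the membrane gathers enough product over several hours to saturate the stain. This behavior is only thinly documented and its cause is unconfirmed, so the plan checks it in your strain.

1. Patch your producer beside the same host carrying empty vector. Your producer also serves as the strong-secretor control. Add a low-yielding beta-lactoglobulin clone if you have one.
2. Replicate onto membranes over 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol. Incubate the methanol-free plates apart from the others to prevent vapor transfer.
3. Rinse off the cells thoroughly before immunostaining, since their own phosphatases can produce purple color. Process a spare membrane without the primary antiserum.
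4. Give all the membranes equal development, and have the stop rinse ready because color can appear within 30 seconds.
5. Pass the antiserum for this assay if the producer is dark and the empty vector on the same membrane stays pale. Staining of the producer at zero methanol does not count against it.
6. If the empty vector stains, examine the spare membrane. Color there points to residual phosphatase or the secondary antibody, whereas a clean spare points to the antiserum.
7. Confirm by Western blotting serial dilutions of supernatants from density-matched cultures. Look for a band of the expected size that is absent from the empty vector. Include induced and uninduced samples, because equally dark patches can conceal very different outputs.

Expect a visible methanol response only from the low-yielding clone, at roughly 0.05–0.2%. If your procedure requires a pale patch from the production strain itself, pilot a shorter incubation or a repressing glucose plate before relying on either.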